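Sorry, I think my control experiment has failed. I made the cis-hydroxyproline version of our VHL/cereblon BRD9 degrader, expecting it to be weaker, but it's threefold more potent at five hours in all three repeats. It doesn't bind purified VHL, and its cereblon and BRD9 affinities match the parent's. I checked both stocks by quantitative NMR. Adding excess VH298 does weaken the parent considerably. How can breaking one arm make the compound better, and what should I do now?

Your control looks sound, and my best bet is that more of the cis compound reaches the cytosol. One stereocenter can change folding, exposed polarity and efflux, and because the cereblon arm still works, extra exposure can outweigh losing VHL. The VH298 result suggests VHL really does help the parent, but the epimer can't tell you how much, since it changes both binding and physical properties.

I'd test these in order:

1. Compare exposure using cereblon NanoBRET in live and permeabilized cells, with VH298 present to remove VHL binding as a variable. A smaller live-cell shift for the epimer supports better access. Read before, at and after five hours, since the gap can grow with time. Cellular LC-MS is the fallback, though it measures total compound.
2. Repeat both five-hour curves with VH298, excess lenalidomide, and both together. The epimer should ignore VH298 and be blocked by lenalidomide. If VH298 weakens it too, suspect an indirect effect and confirm in VHL knockout cells. With VHL blocked or absent, both compounds can use only cereblon, so any remaining gap is the epimer's VHL-independent advantage.
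3. If exposure matches, compare cereblon ternary complex formation and BRD9 ubiquitination, because equal binary affinities can hide a more productive geometry.

Blot cereblon in those lysates too. Dual-ligase compounds can degrade one of their own ligases, although VH298 should have helped the parent if that were the main problem.

For now, use the parent with and without VH298 as your evidence for VHL's contribution, and confirm it in matched wild-type and VHL knockout cells when you can. Keep the epimer as a lead, and consider making a smaller cereblon-only analogue.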